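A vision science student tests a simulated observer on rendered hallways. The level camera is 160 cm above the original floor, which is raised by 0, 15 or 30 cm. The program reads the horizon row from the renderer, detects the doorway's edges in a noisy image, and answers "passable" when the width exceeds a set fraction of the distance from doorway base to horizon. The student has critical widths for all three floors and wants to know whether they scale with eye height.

**1. What should the student calculate first?**

Subtract each floor rise from camera height, giving eye heights of 160, 145 and 130 cm. Divide each critical width by the matching height. These geometric ratios are the right quantities to compare.

**2. When would that subtraction mislead, and does it here?**

It can mislead when people view depicted scenes. Their perceived eye level may lie away from the vanishing point and shift upward with the floor, so it must be measured for each person and scene. This program takes its reference directly from the renderer's horizon, which stays at camera height whatever the floor does. It has no separate perceived eye level to measure.

**3. What result would indicate scaling?**

The ratio should stay constant across floors. Equivalently, the proportional change in critical width divided by the proportional change in eye height should be near one. Repeat the runs with fresh image noise to obtain confidence intervals. If the ratio drifts, inspect the edge detection and threshold fitting.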